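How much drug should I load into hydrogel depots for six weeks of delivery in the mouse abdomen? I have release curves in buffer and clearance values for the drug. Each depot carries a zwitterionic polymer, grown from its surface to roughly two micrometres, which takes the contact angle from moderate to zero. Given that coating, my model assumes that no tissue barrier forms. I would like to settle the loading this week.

Fix the coating before calculating the load. Micrometre brushes can roughen hydrogels and, even at zero contact angle, provoke capsules far thicker than bare gel does, which could slow delivery. Compare coated and bare depots by profilometry. If the coating adds roughness, prepare fresh depots with monomer and sacrificial initiator at 10:1, giving about ten repeat units at high conversion. These smooth brushes barely alter wetting but can prevent encapsulation. Evidence is limited, so check capsules against bare controls at six weeks, then set the loading from new release curves.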